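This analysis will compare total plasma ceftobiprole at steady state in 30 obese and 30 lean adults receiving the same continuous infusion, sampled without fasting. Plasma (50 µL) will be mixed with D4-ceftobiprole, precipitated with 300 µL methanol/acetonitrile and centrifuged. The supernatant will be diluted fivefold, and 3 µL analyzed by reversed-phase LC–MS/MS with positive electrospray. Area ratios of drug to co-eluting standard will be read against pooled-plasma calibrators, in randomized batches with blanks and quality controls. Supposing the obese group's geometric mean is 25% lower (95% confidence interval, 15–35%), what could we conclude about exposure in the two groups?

If I imagine this result proving wrong despite clean controls, I first suspect something that pooled plasma cannot represent. Unfasted obese participants may have more lipemic plasma, and precipitation leaves phospholipids that can suppress ionization. Hemolyzed samples could do likewise, while the pooled calibrators and quality controls would still pass.

To create this difference, however, those substances would have to lower the drug's signal by 25% relative to its deuterated standard, systematically in one group. The two co-elute and ionize almost identically, so suppression largely cancels in the ratio. The plasma is also diluted at least 35-fold, leaving under 0.1 µL of it in each injection. I would roughly expect a residual bias of a few percent, well short of even 15%. Internal standard areas by group would reveal any gross suppression.

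I also wonder whether total concentration misrepresents active drug. Ceftobiprole is only about 16% protein bound, so even losing all binding in the obese group would raise its free fraction by just 19%, against the 33% needed to cancel the estimated difference. Realistic binding changes are much smaller.

I would therefore conclude that total steady-state exposure is about 25% lower in the obese group on this regimen, plausibly 15–35% lower, and that unbound exposure is probably similarly reduced. Since steady-state concentration equals infusion rate divided by clearance, this implies about 33% higher clearance (18–54%), which a larger distribution volume alone could not explain. Whether dosing should change depends on how the unbound concentrations compare with the MIC target.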